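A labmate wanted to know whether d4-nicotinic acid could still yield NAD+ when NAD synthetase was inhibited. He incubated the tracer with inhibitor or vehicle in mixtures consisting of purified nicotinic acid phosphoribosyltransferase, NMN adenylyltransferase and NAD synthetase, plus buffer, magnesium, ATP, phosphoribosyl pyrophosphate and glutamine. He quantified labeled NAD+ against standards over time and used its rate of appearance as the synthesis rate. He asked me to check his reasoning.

His readout is appropriate. Ring labels miss NAD+ synthesis when BST1 replaces the base of nicotinic acid riboside with unlabeled nicotinamide, as may happen in heavily dosed, synthetase-deficient intestine. These tubes contain three purified enzymes, with no base-exchange enzyme and no nicotinamide supply. Every NAD+ molecule made must therefore carry the ring he added. He should go ahead, fit the linear portion of each labeled NAD+ time course, and divide the inhibitor slope by the vehicle slope to report the fraction of synthesis remaining.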